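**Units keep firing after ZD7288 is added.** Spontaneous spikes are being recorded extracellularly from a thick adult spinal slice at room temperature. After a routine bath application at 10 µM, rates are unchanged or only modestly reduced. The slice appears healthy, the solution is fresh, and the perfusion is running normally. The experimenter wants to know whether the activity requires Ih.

**Suspect the exposure time first.** Under these conditions, Ih may take 70–90 minutes to disappear almost entirely. An application of 10–20 minutes can be several times too short, and even an hour may leave some current. Fast bath exchange does not ensure fast access to deep cells. A stable firing rate is also no assurance, since partly blocked neurons may continue to fire.

**Time the block directly if you can.** Voltage-clamp a few neurons at your usual recording depth, temperature and flow. Deliver 1.5-second steps from about −60 to −130 mV before and during the drug. Subtract instantaneous from steady-state current, plot 1 − I(t)/I(baseline), and adopt the time at which block levels off near completion.

**Otherwise, repeat the experiment on this schedule.**

1. Obtain a stable baseline over minutes 0–10.
2. Start 5 µM NBQX and 20 µM picrotoxin at minute 10. Omit them only if you want the whole-network effect, because most irregular dorsal horn units depend on synaptic input.
3. Measure control firing over minutes 35–40.
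4. Add 10 µM ZD7288 at minute 40 and maintain all drugs until minute 130.
5. Measure firing over minutes 125–130. Call a unit inhibited at 20% of control or less.
6. Report regular units separately. Their interval standard deviation divided by the mean is below 0.5, with bursting cells timed from burst onsets.

**Verify the outcome.** Run equally long vehicle recordings to reveal rundown, and check waveforms for units that drifted away. Lengthy exposure can affect other channels and transmitter release, so silencing falls short of proving Ih dependence.

The 90-minute figure comes from sparse evidence and is a starting point. Repeat the current measurement for warmer or thinner slices, superficial cells or another concentration. Other drugs have their own timing: about half an hour is enough for tetrodotoxin or synaptic blockers, whereas riluzole block can remain incomplete after an hour.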